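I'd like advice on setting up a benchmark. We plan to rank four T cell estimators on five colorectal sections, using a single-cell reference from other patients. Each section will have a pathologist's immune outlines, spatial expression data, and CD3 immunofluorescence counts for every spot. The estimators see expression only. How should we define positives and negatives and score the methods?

Leakage is what most reviewers would ask about, but your reference comes from separate patients and the estimators never see the images.

Hand-drawn outlines give me pause because they list only what caught someone's eye. If the remainder becomes negative by default, an overlooked infiltrate counts against the very method that detects it. That requires spots whose status nobody has measured, however, and your CD3 counts cover them all. A negative can be an observed scarcity of T cells, wherever the pen went.

An ordinary benchmark will therefore do. Fix a CD3 count threshold before looking at predictions, label spots at or above it positive and all others negative, and compute average precision and AUROC for each section. Then rank the four methods on those scores.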